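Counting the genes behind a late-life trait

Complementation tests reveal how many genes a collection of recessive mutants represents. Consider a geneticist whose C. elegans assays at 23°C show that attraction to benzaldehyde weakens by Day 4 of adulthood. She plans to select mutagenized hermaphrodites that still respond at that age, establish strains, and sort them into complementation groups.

Hermaphrodites old enough for this selection have few self-sperm left, and their fertility after mating can be improved by earlier, temporary FUdR exposure. Using males alone may therefore leave fewer offspring from which to build the collection. Treat the population with 25 µM FUdR for the 24 hours beginning 48 hours after egg preparation, then maintain it on seeded, drug-free plates. Cross the Day 4 selections to unmutagenized Day 1 males, and recover homozygotes from the F2. As the effect is only lightly tested, first verify it by counting progeny from mated wild type with and without the pulse.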